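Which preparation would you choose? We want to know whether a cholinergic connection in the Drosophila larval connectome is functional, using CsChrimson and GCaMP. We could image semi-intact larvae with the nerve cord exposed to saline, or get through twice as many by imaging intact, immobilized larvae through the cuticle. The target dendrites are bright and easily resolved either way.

Optical clarity would normally decide this, but you can resolve the dendrites in both.

Either preparation leaves the target surrounded by active neurons, and whenever some of those inhibit it, a working input can go undetected. If nerve cord interneurons do that here, doubling the sample could simply double your misleading blanks. In live adult flies, such masking can persist across several stimulation patterns. For your larval pair it is only a possibility, but checking it requires access to the bath.

Choose the exposed cord, and record in saline first. Before calling a silent connection nonfunctional, give it 15 minutes in 150 µM picrotoxin with 50 µM CGP54626, and image the dendrites again under the same stimulation. Try 300 µM picrotoxin too. These are adult doses and may need adjusting.

Blocking inhibition is likely to set off spontaneous bursts, so treat larvae reared without retinal in the same way, and believe only responses that are tied to light onset and absent from those animals.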